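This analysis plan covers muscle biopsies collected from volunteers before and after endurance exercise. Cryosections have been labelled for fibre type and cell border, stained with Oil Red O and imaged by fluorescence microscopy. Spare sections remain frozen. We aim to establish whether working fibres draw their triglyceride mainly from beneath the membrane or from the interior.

Regional conclusions will require confirmation, because Oil Red O shifts signal towards the fibre edge and can make widespread depletion look peripheral. Agreement between volunteers cannot exclude a bias shared by every section. We will stain spare sections with BODIPY 493/503, calculate 100 × stained area / region area for periphery and centre, and test the region-by-time interaction. Evidence favouring BODIPY is limited, so electron microscopy would strengthen the check. Without either, we will report staining changes, acknowledge that central loss may have been missed, and make no claim of preferential peripheral use.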